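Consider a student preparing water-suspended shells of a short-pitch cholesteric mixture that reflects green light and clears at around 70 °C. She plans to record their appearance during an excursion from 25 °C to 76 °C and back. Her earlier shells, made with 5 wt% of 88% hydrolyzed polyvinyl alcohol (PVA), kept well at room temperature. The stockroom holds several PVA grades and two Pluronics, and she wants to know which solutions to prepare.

A shell that survives heating may still fail on cooling. Although 80–89% hydrolyzed PVA is more surface-active than higher grades, shells made with 5 wt% of it can burst within seconds of returning from isotropic to cholesteric. Longer chains do not help. The planned thermal history must therefore decide the stabilizer.

First, measure the clearing onset, Tc, and decide whether crossing it is necessary. If it is, as here, use 5 wt% of at least 98% hydrolyzed PVA in both aqueous phases, dissolved at 90–95 °C. High hydrolysis preserves the shells and also suppresses the anchoring change near clearing. A 99+% grade (85–124 kg/mol) holds tangential anchoring up to Tc, while a 98% grade (13–23 kg/mol) permits a few focal conic domains on the thin side.

Second, consider the texture required. Cleared shells cool into an irregular fan texture that reorganizes very slowly. For uniform reflection, make and anneal them in the cholesteric phase and never clear them.

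For focal conic domains, stay below Tc with an amphiphilic stabilizer. Record the onset Tt at which anchoring turns from tangential toward normal, and compare formulations by (Tt − Tc)/Tc, in kelvin. Expect about −0.004 for partially hydrolyzed PVA, doubling with 6% hexanediol diacrylate in the mixture. At 1 wt%, Pluronic F-108 gives about −0.02 and F-127 about −0.04. Avoid Pluronics below about 10 kg/mol, which give unstable shells. Reactive mixtures can be photopolymerized to fix either texture.

Finally, take a small sample through the whole program, approaching Tc at about 0.3 K/min. Count intact shells before and after each cycle, and start filming before cooling. Isolated, strongly birefringent islands warn of rupture, whereas evenly rising birefringence accompanies survival. If shells burst, raise the hydrolysis before changing the ramp. This check matters because the survival evidence is qualitative, covers one mixture family, and does not establish repeated cycling.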